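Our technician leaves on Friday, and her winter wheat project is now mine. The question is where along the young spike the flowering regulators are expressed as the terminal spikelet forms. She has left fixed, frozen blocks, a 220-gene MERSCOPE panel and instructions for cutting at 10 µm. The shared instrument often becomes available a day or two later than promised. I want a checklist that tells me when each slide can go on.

The most important line on my checklist is the definition of ready. It will say that digestion is complete, autofluorescence is down and DAPI picks out the nuclei clearly. If I insisted on see-through tissue, I might never load anything, since these sections can give good data with their outlines still showing. Surviving cell walls are the likely explanation.

To know that background is down, I need a baseline. I will save a 10× DAPI-channel image with its illumination settings, then repeat it after 3–8 hours of photobleaching in 70% ethanol, all before the probes go on.

The uncertain booking is manageable. Hybridized, embedded slides get a single day of proteinase K in clearing buffer at 47 °C. Plain clearing buffer at 37 °C then covers a wait of one to four days.

When my turn comes, I take a third background image, bleach for 3 extra hours if necessary, and stain and check DAPI and PolyT. These times are workable but not proven best, so I will mount spares and see whether familiar markers decode in the right places.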